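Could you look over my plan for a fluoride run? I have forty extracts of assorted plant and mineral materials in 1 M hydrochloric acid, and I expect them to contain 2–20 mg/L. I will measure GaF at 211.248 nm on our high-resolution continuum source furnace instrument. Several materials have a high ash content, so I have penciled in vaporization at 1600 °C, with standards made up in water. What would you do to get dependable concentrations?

The usual approach is to heat mineral-rich samples hard and trust aqueous standards, but that heat activates interferences the standards cannot correct. Calcium that does no harm at 1300 °C can cost about 20% of your recovery at 1600 °C, probably by forming CaF, and phosphate adds more false absorbance.

Settle the temperature first. Use a zirconium-coated platform with palladium–zirconium modifier, excess gallium and sodium acetate, and pyrolyze near 500 °C. Step vaporization from 1000 to 1600 °C with a standard and representative extracts. Stop just beyond the signal maximum, which usually means 1300 °C. My error estimates are approximate, so test recovery with and without your own calcium and phosphate levels.

Next, dilute toward 0.1 mg/L fluoride, which also eases suppression by the acid. Spike a second portion with 0.1 mg/L at equal dilution, staying below about 0.4 mg/L. From integrated absorbances, calculate c = c_added × (A_sample − A_blank)/(A_spiked − A_sample), then multiply by the dilution factor.

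Spiking cannot remove spectral overlap, so dilute further if dense phosphate structure remains and your blank allows it. Finally, check several extracts with a fluoride electrode.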